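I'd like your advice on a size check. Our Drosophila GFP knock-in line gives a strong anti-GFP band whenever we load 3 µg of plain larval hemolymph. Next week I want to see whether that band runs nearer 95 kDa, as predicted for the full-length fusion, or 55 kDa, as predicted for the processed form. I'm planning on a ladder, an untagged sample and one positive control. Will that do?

Yes, that will do. These blots often miss circulating proteins, so you would need a set of known ones if you were drawing conclusions from empty lanes. Your fusion already shows up reliably, and you are asking only where its band runs.

Keep the 3 µg load and choose a gel that resolves both sizes. Confirm that the band is absent from the untagged sample, then read its position against the ladder, checking that both predictions include about 27 kDa for GFP. Go ahead as planned and report the apparent mass.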